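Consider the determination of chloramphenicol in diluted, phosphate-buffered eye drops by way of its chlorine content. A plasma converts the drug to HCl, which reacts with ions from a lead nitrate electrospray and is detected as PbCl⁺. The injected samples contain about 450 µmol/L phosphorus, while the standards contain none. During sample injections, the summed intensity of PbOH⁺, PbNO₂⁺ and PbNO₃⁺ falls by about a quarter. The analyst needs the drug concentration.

Inject a fixed chlorine concentration with and without matching phosphate. Divide sample results by the response ratio, matrix over clean, and confirm by spike recovery.

Normalizing to the reagent ions would inflate the answer, because their depletion by phosphorus overstates the chlorine signal loss roughly threefold. Phosphoric acid converts them to PbH₂PO₄⁺, which probably still ionizes HCl, although that reaction is inferred. Such tolerance requires a chloride-selective metal like lead. Aqueous formation constants are a useful guide: look for a first chloride log K above 1 and above the nitrate value.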